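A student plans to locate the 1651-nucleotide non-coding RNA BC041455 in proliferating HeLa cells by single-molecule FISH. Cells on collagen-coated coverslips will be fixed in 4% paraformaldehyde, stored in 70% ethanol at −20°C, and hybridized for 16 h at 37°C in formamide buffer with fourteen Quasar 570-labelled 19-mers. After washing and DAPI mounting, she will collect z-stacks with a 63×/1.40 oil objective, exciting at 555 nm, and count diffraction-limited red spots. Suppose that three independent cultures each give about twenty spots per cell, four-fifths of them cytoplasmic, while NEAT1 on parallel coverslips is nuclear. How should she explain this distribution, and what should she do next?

Let's start with what single-molecule FISH was built on: long mRNAs with enough unique, accessible sequence for roughly thirty to fifty probes. It relies on many dyes gathering on one molecule, so that a real target outshines a stray probe. We have fourteen, covering 266 of 1651 nucleotides, so our spots will be dimmer and we may miss some. Could that reverse the distribution? We see about sixteen cytoplasmic spots and four nuclear ones, so we would have to miss three-quarters of the nuclear molecules, and none outside, just to reach a tie. That is unlikely in flat cells at this aperture. NEAT1 also shows that probes enter the nucleus, although such a bright target says little about sensitivity.

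The method also assumes unique sequence, and non-coding RNAs often contain repeats. However, one cross-hybridizing probe puts just one dye on an unrelated RNA. To mimic our spots, we would generally need several probes binding a related transcript or one binding a tandem repeat, which a sequence search should largely exclude.

Finally, we need a dark background. Could the cells themselves supply the red spots? Autofluorescent granules would have to account for about twelve of our sixteen cytoplasmic spots to erase the bias. Proliferating HeLa cells accumulate little lipofuscin, and their background at 555 nm is usually weak and diffuse. Such granules would also appear in the cytoplasm of the NEAT1 coverslips at matched exposure, so we can dismiss this as the likely explanation.

We therefore read BC041455 as a modestly abundant, mainly cytoplasmic RNA, exported after transcription, with the nuclear spots probably being nascent or awaiting export. Twenty is an approximate copy number, and location alone establishes no function. Next she should confirm that siRNA knockdown removes the cytoplasmic spots, with a no-probe coverslip alongside, and corroborate the distribution by fractionation and RT-qPCR. She can then test knockdown for effects on proliferation and use polysome profiling to look for ribosome association.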